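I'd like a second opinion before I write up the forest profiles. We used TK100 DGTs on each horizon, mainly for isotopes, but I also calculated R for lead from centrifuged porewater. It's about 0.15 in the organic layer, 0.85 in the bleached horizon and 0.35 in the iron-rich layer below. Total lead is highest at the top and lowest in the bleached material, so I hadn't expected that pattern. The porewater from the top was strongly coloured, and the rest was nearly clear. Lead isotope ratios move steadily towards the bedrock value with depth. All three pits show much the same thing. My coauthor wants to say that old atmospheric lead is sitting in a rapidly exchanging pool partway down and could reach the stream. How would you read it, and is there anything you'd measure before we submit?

I suspect the sampler inflated the 0.85, so I don't think it supports your coauthor's claim yet. TK100 releases protons as it binds cations, which can free sorbed lead and mimic fast resupply, even with R below 1. A bleached horizon, with little clay or buffering, is especially vulnerable. The excess can be severalfold and varies with the soil, so treat all three values as upper bounds on resupply.

In the coloured porewater, much of the lead is probably bound to organic matter, which counts as dissolved but diffuses slowly and may not release it to the resin. That lowers R. In the iron-rich layer, 0.35 fits slow release from iron oxides, or some colloidal lead. The isotope trend suggests a declining atmospheric share with depth, without singling out the middle horizon.

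Before submitting, I would:

1. Deploy Chelex and TK100 side by side in each horizon, and use Chelex for R if TK100 reads clearly higher. Acidification is the likely mechanism but isn't proven, so compare pH at the sampler face with the bulk soil. Check isotope agreement too, since your lead sources are mixed.
2. Compare absolute DGT concentrations and calculate the atmospheric fraction in each horizon.
3. Measure porewater pH, dissolved organic carbon, Fe and ultrafiltered Pb (3 to 10 kDa), and model the speciation. If the Chelex R values converge when based on inorganic lead, speciation explains most of the remaining pattern.
4. Check both resins' uptake at your porewater pH, since weak binding in the acidic top layer would also lower R.
5. If you keep the exchange claim, add Chelex deployments from about 4 to 72 hours and measure the labile pool by isotope dilution.

Reaching the stream needs evidence from deeper seepage or stream water, ideally isotopes at high flow. The iron-rich layer may well trap the lead, while organic-rich runoff could bypass it. Without the Chelex data, I'd report the isotope trend and leave out rapid exchange.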